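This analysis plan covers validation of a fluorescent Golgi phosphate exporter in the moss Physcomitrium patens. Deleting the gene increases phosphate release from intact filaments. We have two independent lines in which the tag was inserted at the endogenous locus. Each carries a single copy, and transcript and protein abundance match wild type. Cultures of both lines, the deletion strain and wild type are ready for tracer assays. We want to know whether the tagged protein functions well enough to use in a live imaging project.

We will treat this as an ordinary complementation test, with wild-type efflux as the criterion for success. That criterion becomes unreliable when a Golgi transporter is made in great excess. A barely visible share can then reach the cell surface and probably export solute, making a functional line resemble the deletion. Our lines express one copy from its own locus at normal abundance, so there is no excess to cause this, and efflux can be read directly.

1. We will grow all four genotypes together and assay independent cultures of the same age. Every run will include wild type and the deletion strain, since the decision rests on where the tagged lines fall relative to them.

2. We will load filaments with labeled phosphate for about two hours, wash them cold, and transfer them to medium with unlabeled phosphate. We will collect medium at fixed times and count the tissue at the end.

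3. We will divide cumulative medium counts by the sum of those counts and the tissue counts. This fraction allows for differences in loading.

4. We will measure sulfate release in parallel to check for general leakage or handling damage.

5. We will report each tagged line's difference from both controls with confidence intervals, using the culture as the replicate. A run in which the controls do not separate will be considered uninformative.

6. We will confirm localization with a Golgi marker before beginning the imaging project.

If both lines lie close to wild type and clearly below the deletion, we will accept the fusion. If both resemble the deletion, we will conclude that the tag impairs function and reposition it. Intermediate values will indicate partial function, and disagreement between lines will prompt us to recheck their genotypes. These decisions require no additional promoter constructs or trafficking inhibitors.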